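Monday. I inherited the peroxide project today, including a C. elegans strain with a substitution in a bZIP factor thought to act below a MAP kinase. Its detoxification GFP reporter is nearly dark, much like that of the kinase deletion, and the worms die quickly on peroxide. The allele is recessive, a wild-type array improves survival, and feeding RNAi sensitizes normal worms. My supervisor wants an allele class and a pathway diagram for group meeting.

I can't draw the arrow yet. Nobody has fed the RNAi to the mutant itself. If this factor represses until the kinase acts, a version that ignores the kinase would keep GFP dark, and wild-type protein could mask it. Worms lacking the factor would also die on peroxide, simply from failing to induce their defenses.

Plates to pour first: mutant and wild type, each on RNAi and empty vector, with extra worms for checking transcript loss. If mutant GFP returns, I have an actively repressing protein, even if survival barely improves.

That result would also give me a route to nulls. I could mutagenize the strain, pick bright descendants and sequence for stop codons within the gene. With two nulls, I would measure native detoxification transcripts on and off peroxide, and ask whether missense/missense and missense/null are worse than null/null. Then I would see whether a null relights the kinase deletion, and whether adding the factor back darkens it again.

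At group meeting I will show the phenotypes and leave the class and direction open.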